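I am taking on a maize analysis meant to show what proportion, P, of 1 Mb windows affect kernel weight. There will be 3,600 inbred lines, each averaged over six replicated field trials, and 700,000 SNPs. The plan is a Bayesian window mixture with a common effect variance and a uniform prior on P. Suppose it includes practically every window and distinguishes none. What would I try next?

Poor phenotyping would be the first suspect, but means over six replicated trials should be sound. I am more struck by having nearly 200 possible explanations for every data point. Offered so many, a selection procedure can struggle to reject any bundle of them, probably because some member always lines up with the leftover error.

My bundles are windows holding a few hundred SNPs apiece, so I would suspect an overestimate before accepting that kernel weight has loci everywhere. It could truly be that diffuse, and my grounds for doubt come from cattle simulations. Simulating a trait with P = 0.1 on these lines should show whether the dense fit exaggerates here too.

The tempting next move is a separate variance for each window. But then a tiny variance can substitute for exclusion, and I would probably get my own starting value back, looking pleasantly plausible.

Instead I'll keep the common variance and estimate P on about 50,000 evenly spaced SNPs. In included windows of m SNPs, each will enter with probability min(1, 10/m). Chains from 0.04 and 0.4 should meet well short of one, and the simulated trait should come back near 0.1. Even that density can inflate P when records are few, so if recovery fails I'll thin again or present several assumed values. If it succeeds, I'll return to all 700,000 SNPs, change to min(1, 2/m), recalculate the variance prior and fix P at the pilot's posterior mean, repeating at its credible limits.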